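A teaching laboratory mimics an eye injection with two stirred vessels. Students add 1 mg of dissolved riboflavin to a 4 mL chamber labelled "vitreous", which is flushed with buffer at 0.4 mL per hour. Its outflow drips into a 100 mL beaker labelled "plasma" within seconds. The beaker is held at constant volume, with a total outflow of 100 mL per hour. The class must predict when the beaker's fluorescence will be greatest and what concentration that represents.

The derivation follows where each molecule can be. In a living eye, drug that has left the vitreous may spend hours on its way to blood, requiring a transit compartment. That finding varies among laboratories and needs checking against early and late plasma samples. Here the outflow arrives within seconds, so no appreciable intermediate pool exists and direct transfer is correct.

Each stirred vessel loses solute at a fractional rate equal to flow divided by volume. Thus k1 = 0.1/h for the chamber and ke = 1/h for the beaker.

The chamber amount obeys dA/dt = −k1·A, so A = D·exp(−k1·t) for dose D. Whatever it loses, the beaker gains:

dC/dt = k1·A − ke·C

Integrating from C = 0 gives:

C = D·k1·[exp(−k1·t) − exp(−ke·t)]/(ke − k1)

At the maximum, input equals output, which yields:

Tmax = ln(ke/k1)/(ke − k1) ≈ 2.6 hours

The beaker then holds about 0.077 mg, or 0.77 µg/mL. Readings every 15 minutes for the first five hours will bracket that maximum comfortably.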